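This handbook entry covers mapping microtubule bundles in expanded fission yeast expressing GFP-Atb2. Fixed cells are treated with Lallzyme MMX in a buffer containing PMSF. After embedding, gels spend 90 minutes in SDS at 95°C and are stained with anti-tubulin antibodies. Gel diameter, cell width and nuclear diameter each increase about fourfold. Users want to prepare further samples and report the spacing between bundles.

Continue with the existing procedure. PMSF is a concern when a fluorescent protein's own signal is being preserved with minimal proteinase K, around 3 U/ml. There, Lallzyme's weak protease appears to assist homogenization, so one leaves it active and protects the tag by omitting early detergent and gelling with 0.05% glutathione. Here, hot SDS does the homogenizing. It needs no such assistance, and antibodies supply the signal afterwards.

1. Fix and wash the cells as usual. Set some aside unexpanded, because they provide the reference dimensions.
2. Digest the wall with Lallzyme in the established buffer, PMSF included. Check that digestion is complete, since wall remnants constrict cells however well their proteins are denatured.
3. Wash and anchor with the usual reagents, so that proteins remain attached to the polymer during heating.
4. Cast the standard gel. Glutathione is unnecessary because GFP fluorescence is not being recorded.
5. Heat in SDS denaturation buffer for the full 90 minutes at 95°C. This unfolds and separates proteins that would otherwise resist swelling.
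6. Wash thoroughly, because residual SDS interferes with antibody binding.
7. Stain with anti-tubulin and a fluorescent secondary antibody, adding counterstains to outline cells and nuclei. Wash to reduce background.
8. Exchange the water until the gel stops growing, so that its scale stays constant during imaging.
9. Compare cell width and nuclear diameter with the reference sample, as gel batches differ. Hourglass cells call for better wall digestion.
10. Divide each bundle spacing by that batch's expansion factor to recover the original distance.

The present gels, cells and nuclei already agree at about fourfold, so the existing images can be measured as they are.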